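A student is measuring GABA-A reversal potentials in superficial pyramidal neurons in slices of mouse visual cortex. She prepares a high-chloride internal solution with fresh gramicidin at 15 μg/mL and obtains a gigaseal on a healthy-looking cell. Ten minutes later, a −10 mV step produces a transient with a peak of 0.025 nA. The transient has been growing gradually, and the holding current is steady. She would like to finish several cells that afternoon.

**Question 1. What is the series resistance, and should she give up on this cell?**

Series resistance (Rs) in MΩ is 10 divided by the peak in nA, which gives 400 MΩ. She should keep the cell.

Long waits become wasteful when superficial cortical neurons in living mice are patched with warm, fresh gramicidin at 80 μg/mL. Under those conditions, usable patches open within about 10 minutes, and limited experience suggests that those still above 100 MΩ never become usable. Her slice pipette contains less than a fifth of that concentration. Pores accumulate more slowly, so the ordinary allowance of 30–60 minutes is appropriate. Stopping at 10 minutes would discard cells that are perforating normally.

**Question 2. How should she proceed from here?**

She should keep timing from the seal and repeat the −10 mV step every minute or two. For each reading, she calculates Rs from the measured peak and from an exponential fit extrapolated to step onset, then averages the two estimates. Plotting these values shows when access has stabilized.

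Once Rs levels off below her acceptance limit, such as 100 MΩ, she evokes GABA-A responses at several command voltages. If access is still inadequate after an hour, or the seal deteriorates, she starts again with a new pipette. If most attempts fail, she remakes the solution.

**Question 3. How does she obtain a trustworthy reversal potential?**

With online compensation off, she corrects voltages afterward using Vm = Vcommand − 0.9 × I × Rs, with voltages in mV, I in nA and Rs in MΩ. She plots the GABA-A current against corrected voltage and finds where it crosses zero.

Throughout the recording, she watches for a sudden, lasting shift of the reversal potential toward 0 mV, which would mean that rupture had admitted pipette chloride. Finally, she breaks in deliberately. Seeing the shift only then supports the conclusion that the patch was intact.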